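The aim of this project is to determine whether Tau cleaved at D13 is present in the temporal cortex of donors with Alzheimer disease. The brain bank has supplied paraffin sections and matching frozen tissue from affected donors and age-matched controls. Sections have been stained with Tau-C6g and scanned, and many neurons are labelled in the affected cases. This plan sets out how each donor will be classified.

Classifying donors from the scans could mistake cross-reactivity for cleavage. Tau-C6g stains paraffin mouse brain lacking its epitope, and its Alzheimer staining can survive preadsorption with cleaved Tau. We will therefore describe the scans only as immunoreactivity.

Classification will rest on denaturing western blots of 20 µg of lysate per donor. Each gel will carry Tau-knockout mouse brain, undigested recombinant human Tau, and a reference made by incubating 200 ng of that Tau with 330 ng of active Caspase-6 (37°C, one and four hours). The antibody dilution must distinguish digested from undigested protein. A digest of heat-cleared donor lysate will test detection of brain-derived Tau.

Donors will be called positive when they show a Tau-sized band absent from the knockout and undigested lanes. All others will be called indeterminate, because Tau-C6g can miss cleaved brain Tau and its detection of cleavage arising in vivo is unproven.

The evidence against staining is limited to one protocol. We will reconsider histology if other conditions leave epitope-free tissue blank and preadsorption abolishes the signal.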